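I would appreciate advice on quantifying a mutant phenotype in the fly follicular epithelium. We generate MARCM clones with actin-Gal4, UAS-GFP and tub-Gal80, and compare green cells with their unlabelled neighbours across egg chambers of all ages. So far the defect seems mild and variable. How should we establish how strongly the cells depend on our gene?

Sort your chambers by stage and base the comparison on those before stage 6. Later, Gal4 probably overpowers Gal80, and non-mutant cells can turn green, making a severe defect seem mild and variable.

For older chambers, establish genotype without Gal4, for example through loss of ubiquitin-driven nuclear RFP. A blank patch alone is insufficient, because dissection injury can remove fluorescence and antibody staining from otherwise convincing cells. Use needles gently, fix before pipetting, and check for twin spots. Include equally handled ovaries that cannot generate clones to reveal false ones.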